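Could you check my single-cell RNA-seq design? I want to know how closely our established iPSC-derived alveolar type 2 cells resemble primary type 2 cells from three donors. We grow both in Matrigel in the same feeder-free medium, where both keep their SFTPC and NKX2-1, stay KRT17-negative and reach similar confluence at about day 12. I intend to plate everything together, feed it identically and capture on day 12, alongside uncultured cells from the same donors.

Go ahead with identical conditions. Matching becomes a problem when primary cells need MRC5 fibroblasts and the iPSC-derived cells are given them too, since those feeders can lower SFTPC and induce a KRT17-positive transitional state within a week. Your two populations already keep their identity in one feeder-free medium, so that cause is absent. They also reach confluence together, so a single plating date works. Capture on day 12 as planned, sort live cells, and compare samples by Pearson correlation over about 3,000 variable genes, including your uncultured reference.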